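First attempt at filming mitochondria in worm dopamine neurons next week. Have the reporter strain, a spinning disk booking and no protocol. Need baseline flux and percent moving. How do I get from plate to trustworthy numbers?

Use the first booking as a pilot, aiming for steady movies of one process at one age. I'd choose PDE, whose long axon is easier to trace than the crowded head processes, though CEP dendrites are a good alternative if gut autofluorescence interferes.

Pick L4s the day before and keep them fed at 20 °C. Mount five to ten on a fresh 10% agarose pad with 0.1 μm polystyrene beads, seal with VALAP, and image between 10 and 30 minutes after mounting. Go drug-free for a baseline because levamisole can roughly double percent moving while slowing anterograde runs in touch neurons, though dopamine neurons may differ. If twitching forces you to use 3 mM levamisole on 5% agarose, check its effect on bead mounts with and without drug, and never pool treated and untreated worms.

With a 60x or 63x objective, record one plane at two frames per second for five minutes, using 100 to 200 ms exposures. Keep laser power low enough that fading stays under about 20%, and note where the cell body lies so you can assign direction.

Check the calibration in Fiji, then make kymographs along 50 to 100 μm. Flux is the number crossing the midpoint per minute in each direction. Percent moving is the share of all mitochondria traveling at least 2 μm. Register or reject movies where all traces shift together.

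Expect most mitochondria to be stationary, and keep healthy worms with zero crossings in the dataset. For the baseline, collect 15 to 20 animals over three days with fixed settings, treating each worm as one data point.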